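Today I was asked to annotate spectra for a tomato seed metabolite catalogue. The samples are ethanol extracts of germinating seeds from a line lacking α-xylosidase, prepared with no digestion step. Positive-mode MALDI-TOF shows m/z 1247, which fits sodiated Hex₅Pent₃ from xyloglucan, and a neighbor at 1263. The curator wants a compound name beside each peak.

I cannot simply call 1263 a potassium adduct, because the oxidized sodium adduct would overlap it. Such oxidation occurs in germinating Arabidopsis seeds lacking this enzyme, though tomato needs its own test. I will run high-resolution negative-mode LC-MS/MS and look for deprotonated ions at 1223.394 and 1239.389. Potassium cannot explain that 15.995 Da gap. If 1239 fragments to 1103, shedding 136 Da where an ordinary cross-ring cleavage sheds 120, the reducing-end residue carries extra oxygen. Until then, my annotation will read "oxidized sodium adduct, unmodified potassium adduct, or both."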